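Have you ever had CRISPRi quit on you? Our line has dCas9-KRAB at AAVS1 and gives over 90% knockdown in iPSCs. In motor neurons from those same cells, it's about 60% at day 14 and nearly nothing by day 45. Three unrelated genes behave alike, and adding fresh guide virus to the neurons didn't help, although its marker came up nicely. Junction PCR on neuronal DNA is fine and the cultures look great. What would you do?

This sounds like loss of dCas9-KRAB expression, a known problem in differentiated neurons even at AAVS1. Three genes fading together and no rescue with fresh guide both point to the effector. Junction PCR only shows that the cassette is still there.

I'd compare iPSCs with day 14 and day 45 neurons by dCas9 RT-qPCR and Cas9 western, adding a stain to see whether loss is patchy. If RNA and protein both fall, it's most likely promoter silencing, which is my bet. That's especially likely with a dox-inducible cassette, since TRE promoters often work poorly after differentiation. If RNA holds but protein disappears, suspect instability of the fusion, which also happens in neurons. Don't rely on a linked fluorescent marker, as it may not track the protein.

The quickest functional test is also your workaround. Transduce neurons at around day 30 with lentiviral dCas9-KRAB under hSyn or UbC, then measure knockdown at day 45 against guide-only and nontargeting controls. Choose the ZIM3 KRAB version if you can, since it generally represses more strongly. These large vectors give low titers, so concentrate the virus and try a few doses. Rescue would confirm that the effector was limiting.

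For a lasting fix, I'd use constitutive CAG-driven dCas9-KRAB at CLYBL, ideally with flanking insulators or a UCOE. If the problem is protein stability, change the fusion design too, because moving it won't help. No locus is immune, so take two or three clones to day 45 before committing. CRISPRoff in the iPSCs is another option, since its methylation can persist through differentiation, provided early knockdown doesn't disturb motor neuron development.

If nuclear dCas9 turns out to be plentiful, check whether the neurons use different transcription start sites and redesign the guides, though that's unlikely for all three genes. And if you need data soon, lentiviral shRNA or gapmer antisense oligos work well in mature motor neurons and would let you use the cultures you already have.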